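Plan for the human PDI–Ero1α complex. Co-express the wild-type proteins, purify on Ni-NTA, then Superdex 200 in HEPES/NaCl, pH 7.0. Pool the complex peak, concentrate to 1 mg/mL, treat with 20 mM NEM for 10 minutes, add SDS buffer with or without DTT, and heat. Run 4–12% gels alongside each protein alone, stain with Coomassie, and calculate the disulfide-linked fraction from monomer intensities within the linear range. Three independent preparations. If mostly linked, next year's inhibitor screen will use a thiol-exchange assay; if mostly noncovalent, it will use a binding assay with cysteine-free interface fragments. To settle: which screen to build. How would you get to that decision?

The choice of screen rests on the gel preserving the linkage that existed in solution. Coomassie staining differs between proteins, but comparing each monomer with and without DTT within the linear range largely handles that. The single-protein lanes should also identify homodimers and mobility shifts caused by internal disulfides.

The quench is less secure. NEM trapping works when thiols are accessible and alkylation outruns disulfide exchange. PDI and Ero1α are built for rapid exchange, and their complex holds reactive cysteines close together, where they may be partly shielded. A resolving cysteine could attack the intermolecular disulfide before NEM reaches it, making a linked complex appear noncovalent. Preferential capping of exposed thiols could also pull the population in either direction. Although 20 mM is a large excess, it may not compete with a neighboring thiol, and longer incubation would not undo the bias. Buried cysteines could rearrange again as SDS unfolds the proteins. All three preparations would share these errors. Acid quenching might reduce the loss, but the resolving cysteine would still be present when the pH was raised for alkylation, so a low value would remain only a lower bound.

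What would distinguish a complex that was never linked from one that lost its bond during unfolding? Both give monomers, but only the second depends on the resolving cysteine. Replacing that residue with alanine should preserve an existing link, so a large rise in linkage would implicate it. Association can also be measured without the bond surviving. Partners that remain equimolar through two columns yet run mostly as monomers should raise suspicion of bond loss. The mutant can stabilize a normally transient bond, so it will not give the exact wild-type fraction.

Make two additions before committing. Determine the molar ratio of the pooled complex on a reducing gel, and process a resolving-cysteine mutant of each PDI active site alongside the wild type, counting only linked species that migrate like the wild-type one. Build the thiol-exchange screen if a roughly 1:1 complex becomes mostly linked in a mutant, even when the wild type gives mainly monomers. Reserve the binding screen for a complex that stays associated with little linkage in the mutants as well.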